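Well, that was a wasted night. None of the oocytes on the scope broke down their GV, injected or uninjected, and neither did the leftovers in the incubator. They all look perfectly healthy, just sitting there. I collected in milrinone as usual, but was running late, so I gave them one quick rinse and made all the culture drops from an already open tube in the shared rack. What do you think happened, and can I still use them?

They almost certainly still had milrinone around them, and they may well be usable. The uninjected and incubator oocytes stayed arrested too, so neither injection nor imaging explains it.

The likeliest source is the shared tube, which may have contained milrinone medium. Carryover from the quick rinse comes second, as I'd expect that to let at least a few escape.

1. Make drops from fresh, definitely inhibitor-free medium, warmed and gassed as appropriate.
2. Wash the oocytes through five or six large drops with a new pipette, carrying over as little as possible.
3. Return a few washed oocytes to medium from the suspect tube. If only those stay arrested, it was the tube. If both groups resume, it was the rinse.
4. Assuming these are mouse, expect GV breakdown within one to two hours. If there is none by three or four, collect again and use a fresh batch of medium.

Oocytes are routinely held overnight in milrinone, so healthy ones should recover. However, the injected ones have had extra time for expression or knockdown, and those on the scope have had a night of light. Check fluorescence and polar body extrusion, and keep this batch separate in your analysis, especially for timing or segregation errors. Set up the scope before washing so that you catch the breakdown.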